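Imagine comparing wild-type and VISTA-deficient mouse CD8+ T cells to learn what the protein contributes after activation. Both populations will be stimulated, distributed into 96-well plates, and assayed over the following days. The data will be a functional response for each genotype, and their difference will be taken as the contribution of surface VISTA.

Hold both genotypes at 3 × 10⁶ live cells/mL throughout. The subtraction measures surface VISTA's contribution only while wild-type cells display it. They do so for at least 72 hours in dense wells, but lose it within 24 when thinned below approximately that concentration. An ordinary split thus leaves you comparing two surface-negative populations.

Crowding might act by conditioning the medium or depleting its oxygen, so keep part of the used medium and stain again a day after washing or feeding. Begin the assay once wild-type cells stain clearly above the knockout.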